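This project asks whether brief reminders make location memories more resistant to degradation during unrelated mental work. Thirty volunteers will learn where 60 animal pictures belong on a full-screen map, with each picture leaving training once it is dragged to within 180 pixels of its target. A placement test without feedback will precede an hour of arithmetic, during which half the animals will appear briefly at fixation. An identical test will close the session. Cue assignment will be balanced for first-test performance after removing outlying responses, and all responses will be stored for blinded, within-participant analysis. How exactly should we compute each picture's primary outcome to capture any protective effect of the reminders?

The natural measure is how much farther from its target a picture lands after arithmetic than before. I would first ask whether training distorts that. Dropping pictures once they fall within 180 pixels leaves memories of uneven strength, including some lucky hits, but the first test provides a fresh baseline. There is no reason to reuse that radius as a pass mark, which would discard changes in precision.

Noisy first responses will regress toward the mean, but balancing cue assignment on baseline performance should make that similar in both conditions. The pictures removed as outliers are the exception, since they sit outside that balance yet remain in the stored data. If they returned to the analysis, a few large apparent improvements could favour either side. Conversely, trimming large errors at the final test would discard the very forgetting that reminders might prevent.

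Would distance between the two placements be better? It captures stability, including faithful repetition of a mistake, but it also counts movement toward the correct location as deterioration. But what could a reminder actually protect? Training accepts anything within 180 pixels, so people can settle on offset positions, and nothing afterward shows the correct ones. A reminder presumably reactivates their own version, offset included, and movement toward the target may be mere wandering.

Distance from the target hides much of that wandering. A picture placed 80 pixels off that slips 40 sideways ends up 89 off, registering only 9 pixels of forgetting. Subtracting or adjusting for baseline error cannot restore the lost direction, so effective reminders could look useless. The usual score would serve better with strict training or renewed feedback.

I would make each picture's primary outcome the distance between its two placements, sqrt((x2 − x1)² + (y2 − y1)²). Test each volunteer's unreminded minus reminded mean against zero across the group, with positive values indicating protection. Exclude guesses using the first test alone, and give true-location error alongside, since a stable memory can still be wrong.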